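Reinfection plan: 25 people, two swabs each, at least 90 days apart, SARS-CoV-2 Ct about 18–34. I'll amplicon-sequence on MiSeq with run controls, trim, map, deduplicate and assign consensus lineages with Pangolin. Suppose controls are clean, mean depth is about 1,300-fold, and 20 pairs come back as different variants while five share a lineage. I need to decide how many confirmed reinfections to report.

Let's imagine that one of our reinfections turns out to be false despite clean controls, and work backwards. The first suspect is a weak swab. Near Ct 34, amplicons can drop out, and a mean depth of 1,300-fold can hide those gaps. Could that make one infection look like two variants? Missing sequence, properly masked as N, usually gives us a failed or less specific Pangolin call. Different variants are generally separated by dozens of mutations across the genome, so a false switch needs much more than a few lost amplicons. It is a real concern for neighbouring sublineages, but unlikely for distinct variants. We can see it in the data we already have, by checking genome coverage and whether the distinguishing sites are read in both swabs.

The next suspect is a swapped or contaminated specimen, which a clean negative control cannot entirely exclude. That would need to replace the dominant genome in a swab. It is possible in an isolated weak sample, but nothing here suggests it, and it could hardly explain 20 pairs. Lineages that fit their collection dates, without mixed alleles, would make it less likely still.

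Finally, could we be seeing one persistent infection? Virus can accumulate mutations over 90 days, but it keeps its original genetic backbone and does not turn into another established variant. Persistence therefore matters for the five pairs sharing a lineage, where either continued infection or reinfection with a close relative could give the same label.

We should report 20 sequence-confirmed reinfections out of 25 people, or 80%, assuming the genomes pass ordinary quality checks. We list the other five as unresolved, since a shared lineage does not exclude reinfection. Comparing their individual mutations, locally circulating sequences and clinical histories may settle some of them.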